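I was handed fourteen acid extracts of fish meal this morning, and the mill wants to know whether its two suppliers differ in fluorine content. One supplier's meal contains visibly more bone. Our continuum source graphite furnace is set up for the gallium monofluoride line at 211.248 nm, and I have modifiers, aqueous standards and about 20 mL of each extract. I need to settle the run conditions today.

The usual move with bony material is to vaporize hot to break down the calcium salts, but that would make the bone content part of my answer. Near 1600 °C, calcium can cost about a fifth of the signal, probably by taking fluorine as CaF, while overlapping phosphate bands add more false absorbance. I cannot count on those errors cancelling.

With excess gallium and modifiers, GaF already forms well at 1200–1300 °C. I will pyrolyze at 500 °C, scan vaporization from 1000 to 1600 °C on a standard and the boniest extract, and settle just past the signal maximum, probably at 1300 °C. The interference sizes are not well established across instruments, so I will also run 0.1 mg/L fluoride with and without my expected calcium and phosphate.

Then I will dilute toward 0.1 mg/L and quantify by standard addition. Phosphate can still read high at 1300 °C, and spiking cannot fix an overlap, so any dense background structure means diluting further. Only then will I compare suppliers.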